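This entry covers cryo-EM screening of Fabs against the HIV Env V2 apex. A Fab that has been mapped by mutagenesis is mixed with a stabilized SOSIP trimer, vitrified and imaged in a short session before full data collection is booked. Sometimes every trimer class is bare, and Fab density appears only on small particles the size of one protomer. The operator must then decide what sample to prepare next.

1. Do not record this as trimer destruction. The Fab may need occluded-open Env, whose protomers rotate outward while staying assembled, so more images of closed trimers are unlikely to help.
2. Check whether losing the N156 glycan improves neutralization, because that suggests a preference for a looser apex.
3. If so, make an N156Q trimer, keeping N160 and the other stabilization. This can make intact complexes readily visible, although evidence is limited.
4. Test PGT145 binding before purifying with it, because some N156 mutants bind poorly.
5. Confirm intact trimers by EM before adding Fab, because some mutants form more non-native particles.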